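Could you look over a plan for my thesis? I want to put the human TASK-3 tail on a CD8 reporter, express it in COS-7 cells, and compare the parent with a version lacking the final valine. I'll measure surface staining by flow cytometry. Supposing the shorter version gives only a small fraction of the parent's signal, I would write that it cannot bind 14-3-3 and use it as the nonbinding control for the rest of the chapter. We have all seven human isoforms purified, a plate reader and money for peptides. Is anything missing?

Expect the low staining, but change the conclusion. Once phosphorylated, this tail binds every isoform except sigma only severalfold to roughly twentyfold more weakly than the parent. For most isoforms that is low micromolar, and tighter than the TASK-1 tail, which works. The deletion also impairs phosphorylation, and unphosphorylated tails bind no isoform detectably. Staining cannot separate these defects, so measure each one.

1. Order fluorescently labelled parent and deletion peptides, each with and without phosphate on the motif serine. Put the dye at the N terminus and leave the C terminus free. Having the phosphate built in takes the kinase out of the binding measurement.

2. Titrate 10 nM peptide with 1 nM to 100 µM 14-3-3 and read fluorescence polarization. Run parent and deletion side by side, with the unphosphorylated peptides as controls. This is the experiment your claim most needs.

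3. Use all seven isoforms, since you have them. Sigma binding to the deletion is too weak to measure, so sigma alone would mislead you. Fit each curve that shows binding, then divide the deletion's Kd by the parent's.

4. Make a serine-to-alanine reporter. Run lysates of all three reporters on one gel containing 75 µM Phostag, with and without phosphatase, and blot for the reporter. The slower band that disappears with phosphatase is the phosphorylated form. Expect much of the deletion reporter to lack phosphate.

5. Compare unphosphorylated parent and deletion tails in a short kinase reaction, such as 10 minutes at room temperature with 20 nM PKA and 100 µM ATP. Expect about threefold less phosphorylation of the deletion.

In the chapter, describe the deletion as a poorly phosphorylated variant with weakened binding, and say that the two defects probably combine to keep it off the surface. Make serine-to-alanine your nonbinding control.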